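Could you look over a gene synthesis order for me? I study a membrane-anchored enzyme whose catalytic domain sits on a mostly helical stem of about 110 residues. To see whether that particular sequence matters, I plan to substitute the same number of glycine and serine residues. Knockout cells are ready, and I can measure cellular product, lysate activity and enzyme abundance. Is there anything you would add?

Add a minimal linker and, above all, one of about 60 residues. Flexible chains can extend much farther than helices with equal residue counts, so your design changes length as well as sequence. Either extreme can lose activity that an intermediate retains. Sixty is only a starting guess, which is why you need the series.

Run all three against wild type, comparing product and abundance-corrected activity, and interpret the best. If it rescues completely, the sequence isn't required for activity in your conditions. If nothing does, sample more lengths around it before concluding.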